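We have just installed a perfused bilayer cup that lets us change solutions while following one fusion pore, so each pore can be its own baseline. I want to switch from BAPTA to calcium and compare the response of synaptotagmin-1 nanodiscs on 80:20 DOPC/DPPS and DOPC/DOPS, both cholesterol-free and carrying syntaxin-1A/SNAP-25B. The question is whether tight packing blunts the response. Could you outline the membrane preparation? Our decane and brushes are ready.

Save the decane for resealing. DPPS does not dissolve in it, going by bench experience rather than solubility data. DOPS cannot stand in, since it supports the calcium-triggered pore stabilization by synaptotagmin-1 that DPPS largely prevents in cholesterol-free bilayers.

Mix 5 µl of 30 mM aqueous lipid with 1 µl of t-SNARE liposomes, and vacuum-dry it over the horizontal aperture for 60 minutes. Mount immediately, add trans buffer, press the cup to clear the hole, add cis buffer, and brush with plain decane. Build both compositions this way before starting perfusion.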